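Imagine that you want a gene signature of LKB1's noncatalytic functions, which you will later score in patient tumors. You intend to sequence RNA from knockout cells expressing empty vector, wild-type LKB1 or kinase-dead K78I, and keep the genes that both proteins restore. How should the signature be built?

1. Label K78I as partly active. It retains a reported 10% or so of normal activity, which keeps transcription nearer wild type, so your proposed overlap would include kinase-dependent genes.
2. Sequence a D194A line too. This allele is inactive, and its profile sits nearer the knockout.
3. Match LKB1 protein levels, so that abundance does not explain differences between alleles.
4. Contrast each allele with empty vector, and set aside genes restored by wild type and K78I but not D194A, since residual catalysis probably suffices for them.
5. Build the patient signature from genes that wild type and both mutants restore.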